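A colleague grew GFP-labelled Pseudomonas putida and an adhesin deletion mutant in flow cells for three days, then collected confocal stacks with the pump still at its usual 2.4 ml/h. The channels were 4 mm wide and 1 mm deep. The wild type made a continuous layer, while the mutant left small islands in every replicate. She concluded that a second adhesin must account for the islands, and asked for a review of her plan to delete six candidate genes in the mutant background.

The six deletions depend on the islands being attached, which has not been tested. Wall shear stress is roughly 6μQ/(wh²), with viscosity μ, flow Q, width w and depth h. Here that is only about 1 mPa, which can leave settled aggregates in place. They fluoresce like biofilm and recur in every replicate, so a mutant that cannot hold on may seem to have a backup adhesin.

Before any cloning, she should repeat the experiment with a flush at the end of growth.

First, she should raise the flow in steps through spare wild-type channels, choosing a rate and duration at which drifting cells vanish and biomass levels off without structures ripping away. Support for flushing is qualitative, and there is no universal setting to borrow.

Second, she should image marked fields, give every channel that same flush with complete medium at growth temperature, and image those fields again. GFP biomass afterwards divided by biomass beforehand is the retained fraction. Her record should give the duration and ml/h, since pump speeds do not carry over between tubing sizes.

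Third, she should return to 2.4 ml/h and stain with SYTO 9 and propidium iodide to measure retained biomass and the membrane-damaged fraction. Green signal alone does not show that cells are alive. Filaments deserve a note, as they suggest inhibited division.

Finally, she should confirm that the wild type stayed intact, that the mutant grows in liquid culture in this medium, and that complementation restores biofilm that survives the flush.

Viable islands that stay would support reduced biofilm formation and make the search reasonable. Islands that leave should be called loosely associated cells and give little reason for six deletions. Fragile biofilm can also wash off, so the earlier images remain results if weak attachment interests her. For now, she has residual aggregates of untested attachment.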